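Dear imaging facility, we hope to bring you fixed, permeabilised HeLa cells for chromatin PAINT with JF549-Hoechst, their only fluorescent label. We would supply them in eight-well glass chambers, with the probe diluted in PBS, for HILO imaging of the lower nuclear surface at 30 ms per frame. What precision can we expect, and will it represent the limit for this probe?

We can't promise a figure, or that it will be the limit. Your protocol leaves the medium unoptimised, as often happens when a method works without additives. Dyes can nevertheless emit differently in different solutions, probably because their immediate environment changes. If PBS costs photons in your nuclei, you would get coarser images and might blame the probe or the nuclear background.

Our reason for suspecting this comes from fixed E. coli. There, rhodamine–Hoechst probes need no switching buffer, but are brighter in Tris with cysteamine (MEA), and bind for about as long despite the thiol. JF503-Hoechst gains most, going from roughly 18 to 12 nm. Expect less from JF549, and treat any gain in HeLa cells as unconfirmed.

Please allow time for a comparison. We'll prepare fresh 100 mM Tris, 100 mM MEA and 10 mM NaCl, with a final adjustment to pH 8.0, and image the same nuclei in each buffer at identical settings, washing three times between. If photons and unmerged precision improve without events shortening, we'll use it for your series.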